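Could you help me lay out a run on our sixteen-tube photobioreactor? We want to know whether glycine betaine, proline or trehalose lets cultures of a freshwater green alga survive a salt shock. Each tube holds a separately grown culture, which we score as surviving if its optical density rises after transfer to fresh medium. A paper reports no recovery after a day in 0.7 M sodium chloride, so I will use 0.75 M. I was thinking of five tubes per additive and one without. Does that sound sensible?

I would use eight tubes for your best candidate and eight without additive. The paper's "no recovery" could describe a single culture, and your slightly saltier medium might let half recover on their own. In that case your lone control would die in half of all runs, while each useless additive would typically appear to rescue two or three tubes.

Start by finding how many independent untreated cultures the authors tested near 0.7 M. When all n fail, the one-sided 95% upper bound on recovery is 1 − 0.05^(1/n). Even triplicates leave it at 63%, before allowing for differences in strain or lighting. An unstated n leaves the baseline unverified. Evidence on how often lethal thresholds fail to transfer is sparse, and untreated runs in your reactor are the way to check yours.

Next, work out the replication from those runs or from several plausible recovery rates. Cultures per arm are approximately 16p(1 − p)/d² + 2/d, where p averages the two rates and d is their difference. This gives 80% power at two-sided 5% significance. If the additive yields 90% recovery, you need about 11 per arm against 20% in controls, and about 26 against 50%.

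One run of eight per arm will therefore reveal only a dramatic effect. To cover the 50% case, commit beforehand to four runs, each containing both arms, with cultures and positions randomized. Postpone the other additives, and keep at least six cultures per arm.

Analyze recovery against the concurrent controls, using Fisher's exact test for one run or an exact test stratified by run for several. Report the counts, and say so if they leave the question open. Any claim that uses the paper's baseline must also hold at its upper bound.

Finally, choose an injury measure before starting, such as membrane integrity staining at a fixed time, and use it in both arms. A tube that turns green again may still have suffered heavy damage, and its color does not show that the additive helped.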